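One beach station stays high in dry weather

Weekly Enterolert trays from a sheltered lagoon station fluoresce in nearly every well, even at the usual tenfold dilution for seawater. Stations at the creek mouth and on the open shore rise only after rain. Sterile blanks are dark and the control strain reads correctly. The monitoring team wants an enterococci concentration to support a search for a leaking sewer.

A number taken straight from the table could blame sewage for the growth of unrelated bacteria. Some nontarget organisms make these wells fluoresce, and a local population could do so repeatedly while the creek station reads correctly. Neither controls nor further dilution identifies the growth.

Hold the trays from every station. Using appropriate containment, subculture randomly selected large and small fluorescent wells from each, and check for enterococci by genus-specific PCR or standard confirmatory tests. If all n wells confirm, the one-sided 95% lower limit on the true fraction is 0.05^(1/n), so five wells establish only 55%.

When all pass, report the most probable number and how many wells were checked. Otherwise, check the rest and recalculate from confirmed wells, or report the tray as unquantifiable. The table is nonlinear, so a proportional discount is invalid. Compare fresh samples with membrane filtration, and flag older readings as presumptive.

Interference varies by site, and only these checks will show whether it affects the lagoon. Keep any bathing advisory in force while you check.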